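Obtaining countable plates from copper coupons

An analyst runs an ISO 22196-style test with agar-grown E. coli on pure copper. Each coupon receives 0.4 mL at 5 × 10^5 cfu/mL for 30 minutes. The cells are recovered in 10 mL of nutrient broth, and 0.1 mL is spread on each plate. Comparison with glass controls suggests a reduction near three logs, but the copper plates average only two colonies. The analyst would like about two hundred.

In wet films on metallic copper, the log reduction of E. coli appears to change little between 10^5 and 10^9 cfu/mL. Survivors therefore rise in proportion to the inoculum. Balancing cellular binding capacity against copper release predicts substantial protection, but can mislead, perhaps because the metal replaces the bound ions.

Define R as log10(control count / copper count), with both incubated equally long. Then:

Expected survivors = density × film volume × 10^(−R).

At 5 × 10^7 cfu/mL, the analyst can expect 20,000 survivors. Plating one hundredth gives 200 colonies.

Two other conditions matter far more than density. The first is pre-culture: cells grown in liquid are less susceptible, so the heavier suspension must also come from agar and be made in 1/500 nutrient broth. The second is contact time, which should change only if a different R is wanted.

Density independence rests on little evidence, and findings vary among laboratories. Verify it with three densities in parallel and at least three independent cultures, checking that the confidence interval for the slope of R against log10 density excludes an important change. Declare the larger inoculum as a departure from the standard.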